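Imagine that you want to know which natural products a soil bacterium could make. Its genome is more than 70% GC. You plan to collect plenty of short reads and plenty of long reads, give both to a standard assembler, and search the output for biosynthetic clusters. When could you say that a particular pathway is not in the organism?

You might think that whatever you sequenced must end up in the assembly. But Unicycler and hybrid SPAdes begin with the short reads, and the long ones serve mostly to connect the pieces. At this GC content, the product can be over a tenth too short, with whole pathways gone. Deep, PCR-free sequencing doesn't rule that out. We know clusters vanish this way in Pseudonocardia with older nanopore data. Different labs get different results, so find out for your organism.

Here is the step to remember: let the long reads make their own assembly. Aim for seventyfold coverage, discard reads below 500 bases or average quality nine, and run Canu. With older chemistry, follow with Pilon and your short reads.

Now annotate both genomes and align their DNA. Does the hybrid skip regions that long reads cover without a break? Then work from the long-read genome, plus any supported sequence unique to the hybrid. If it doesn't, keep the hybrid.

Both could miss your pathway, so also map the raw long reads onto a close relative that has it. Look for covered flanks with no cluster-specific reads between them. Say "absent" only when all three lines of evidence agree.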